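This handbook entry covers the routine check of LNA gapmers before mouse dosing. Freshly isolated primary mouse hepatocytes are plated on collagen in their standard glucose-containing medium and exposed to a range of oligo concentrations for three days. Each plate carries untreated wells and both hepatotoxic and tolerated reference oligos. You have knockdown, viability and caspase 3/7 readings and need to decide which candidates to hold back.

Compare treated with untreated wells in the standard medium, which is the right approach here.

1. Keep the existing plates. Glucose can hide gapmer toxicity in glycolytic hepatoma lines, which call for galactose medium. Fresh primary hepatocytes already rely on mitochondria, so switching would probably add little.
2. Subtract background and divide by the untreated signal to make plates comparable.
3. Confirm that the references separate, because knockdown demonstrates only uptake.
4. Hold back candidates showing concentration-dependent death or caspase activation, using the references to set meaningful cutoffs.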